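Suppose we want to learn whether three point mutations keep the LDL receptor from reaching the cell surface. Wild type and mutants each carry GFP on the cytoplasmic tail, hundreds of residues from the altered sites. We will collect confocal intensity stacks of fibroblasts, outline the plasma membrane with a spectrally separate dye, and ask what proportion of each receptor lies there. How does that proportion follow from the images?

A region's background-subtracted intensity is I = bN, where N counts fluorescent receptors and b is the signal per receptor. With b roughly uniform within a cell, I(surface)/I(total) = N(surface)/N(total), so a construct's overall brightness cancels.

In lifetime FRET, dividing by a baseline borrowed from wild type can distort the result, as a mutant construct may have a different one. Here both terms come from the same cell and describe location, with no lifetime involved. We therefore average the surface fraction across cells and compare the three mutants directly with wild type.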